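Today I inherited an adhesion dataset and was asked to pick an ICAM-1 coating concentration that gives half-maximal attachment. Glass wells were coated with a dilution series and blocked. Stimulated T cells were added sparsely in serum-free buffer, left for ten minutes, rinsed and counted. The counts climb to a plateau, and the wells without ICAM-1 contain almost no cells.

Could the glass be contributing? Over a day, even sparse, serum-free cells can apparently shed enough protein to mask a coating. I would then need a polyethylene glycol background, with oriented ligand on anchors of known spacing. Reports of that masking are mixed, so the ligand-free wells are the thing to check.

These cells had only ten minutes, and those wells are practically empty. Ordinary coating is adequate. I will fit attachment against coating concentration, read off the half-maximal point, and keep the blank in every repeat.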